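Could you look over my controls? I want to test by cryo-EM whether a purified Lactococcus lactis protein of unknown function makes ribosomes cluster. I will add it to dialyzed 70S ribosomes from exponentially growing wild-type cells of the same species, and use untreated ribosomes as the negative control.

Image the untreated ribosomes before adding anything. L. lactis has long-form hibernation promoting factor (HPF), and in one strain, if not more, this very preparation gives grids rich in 100S dimers. Your negative control could therefore look positive.

Survey a few hundred ribosomes in sparse regions, recording only pairs attached by their small subunits, with 2D averaging to verify the attachment. Should dimers be scarce, proceed and quote that baseline. Should they be common, save the material for possible dimer structure work and try running both arms with ribosomes from cells lacking HPF.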